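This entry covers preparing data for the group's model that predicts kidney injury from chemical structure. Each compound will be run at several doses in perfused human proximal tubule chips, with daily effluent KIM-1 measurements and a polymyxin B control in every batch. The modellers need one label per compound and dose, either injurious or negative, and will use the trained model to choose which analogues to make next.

A compound can kill tubule cells in a chip while KIM-1 shows no clear increase. Labels based on the marker alone could therefore teach the model to favour damaging analogues.

1. Use polymyxin B only to check that the batch responds, because its signal cannot certify another compound's negative.

2. Finish every dose and control with ethidium homodimer-1, Hoechst 33342 and calcein AM staining. Use the sampled chips, so that both readouts describe the same tubules.

3. Count three or more random regions and record 100 × (nuclei − dead cells) / nuclei for each chip. Regions are not independent replicates.

4. Compare nuclear totals with vehicle, because the percentage overlooks detached cells.

5. Assay inlet and effluent for parent and metabolites by LC–MS/MS, with a cell-free chip for device losses, so that failed delivery is not learned as safety.

6. Label raised KIM-1, excess death or cell loss as injurious. Assign a negative label only when marker and counts are negative with exposure confirmed, and withhold the remaining records from training.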